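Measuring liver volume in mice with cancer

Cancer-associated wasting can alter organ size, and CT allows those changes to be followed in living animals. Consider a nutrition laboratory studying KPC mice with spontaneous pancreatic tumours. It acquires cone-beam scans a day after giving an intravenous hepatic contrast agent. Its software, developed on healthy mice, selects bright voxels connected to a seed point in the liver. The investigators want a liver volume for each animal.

When the agent is Fenestra LC, the pancreatic tumour must be excluded before voxels are counted. Poor perfusion and dense stroma do not prevent this lipid from gradually collecting in KPC tumours. After 24 hours, some patches rival the liver in brightness. Where they touch it, the software can spread into the tumour and overestimate liver volume.

Begin by locating the tumour with ultrasound. On CT, use shape and position to outline the corresponding mass, including both strongly and weakly enhanced tissue. Exclude this outline and the spleen, run the liver segmentation, and inspect the shared borders. Liver volume is then the number of retained voxels multiplied by the volume of one voxel.

Raising the threshold is unreliable because the intensities overlap. Waiting several days is also insufficient, since tumour enhancement can persist for at least six, particularly at the rim.

Knowledge of this uptake rests on sparse observations in one model. For transplanted tumours, metastases or other lipid agents, test it separately by scanning excised tumour next to liver, spleen and kidney.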